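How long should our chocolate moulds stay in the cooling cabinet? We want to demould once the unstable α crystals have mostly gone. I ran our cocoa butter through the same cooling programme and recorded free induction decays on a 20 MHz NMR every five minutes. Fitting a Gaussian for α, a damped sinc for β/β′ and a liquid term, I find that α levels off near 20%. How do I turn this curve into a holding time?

Remeasure with 100 µs of FID followed by CPMG echoes before choosing a time. Your plateau may be false, because one sinc describes β/β′ poorly and the Gaussian can absorb the remainder.

Fit non-negative amplitudes to fixed grids. Restrict α to exp[−½(t/T)²] with T = 11–13 µs. Give β/β′ both exp[−½(Bt)²]·sin(At)/(At), with A = 0.145–0.190 rad/µs and B about 0.060–0.067 µs⁻¹, and exponentials of 17–45 µs. Add semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) exponentials.

Follow α's share of the summed amplitudes, and confirm your chosen time by diffraction, since a few percent can still be spurious.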